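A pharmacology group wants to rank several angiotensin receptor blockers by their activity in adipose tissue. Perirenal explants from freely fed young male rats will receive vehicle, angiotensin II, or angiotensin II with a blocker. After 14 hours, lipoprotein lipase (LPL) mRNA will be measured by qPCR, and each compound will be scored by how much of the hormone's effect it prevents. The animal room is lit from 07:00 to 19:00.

Most people would dissect fed rats at about 09:00, but the score may then be meaningless.

Each halving of a transcript adds about one PCR cycle. With ΔCt defined as LPL Ct minus reference Ct, suppression is therefore ΔΔCt, the treated ΔCt minus the same rat's vehicle ΔCt. Call this A for hormone alone and B for hormone with blocker. The fraction blocked on this scale is (A − B)/A, which becomes noise as A approaches zero.

A depends on phospholipase C β4, which relays the signal and varies with the donor's state at death. Expect suppression in fat removed six or twelve hours after lights-on, when this protein is plentiful, and little at lights-on, at mid-dark or after fasting. A 09:00 collection is uncharacterized and only two hours from an unresponsive time.

It follows that euthanasia should begin at 13:00, with food available to the end. This default rests on sparse evidence, so compare A at 07:00 and 13:00 using 1 µM hormone before ranking any compounds.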